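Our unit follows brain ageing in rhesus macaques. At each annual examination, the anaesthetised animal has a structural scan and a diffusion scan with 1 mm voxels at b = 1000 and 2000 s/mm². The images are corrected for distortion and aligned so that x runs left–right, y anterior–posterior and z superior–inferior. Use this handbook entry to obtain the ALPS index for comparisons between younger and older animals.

1. **Map λ2/λ3 from the b = 1000 tensor fit.** This is the middle eigenvalue divided by the smallest. Left–right axons threading through a tract increase it, and inflate ALPS, while hue, principal eigenvector and fractional anisotropy (FA) can all appear normal.

2. **Make a second colour FA image with ratios above 1.8 set to black.** This step matters most, because it shows crossings you would otherwise sample. The value was chosen empirically in humans. Confirm in pilot animals that it marks known crossings and leaves coherent bundles, then hold it constant.

3. **Hide age and identity before choosing a slice.** Expectations can steer placement. View both images at the lateral ventricle bodies and take the level where the blue projection and green association bands are most distinct.

4. **Draw four regions on the masked image, one per band per hemisphere.** The human size is 2 × 2 voxels at 2 mm, so settle on a size that fits the narrower macaque tracts during piloting. Relocate any region containing black voxels or lesions, since one contaminated region is enough to bias the result.

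5. **Consider inspecting fibre orientation distributions from both shells.** A secondary left–right peak is a further warning, although this extra check is untested.

6. **Evaluate (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc).** Save the coordinates so that others can audit the placement.

7. **Repeat independently on the unmasked image and record both indices.** Masked values should be lower and usually tighter. Crossings may differ with age, so an age effect that fades could be partly architectural.

8. **State the limitations in the report.** Small crossing fractions and angles under about 50° escape detection. The ratio also resembles ALPS, so some reduction is automatic and true perivascular signal may be lost. The approach rests on one scanner, with no tracer or tractography confirmation, and neither index is a validated glymphatic measure.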